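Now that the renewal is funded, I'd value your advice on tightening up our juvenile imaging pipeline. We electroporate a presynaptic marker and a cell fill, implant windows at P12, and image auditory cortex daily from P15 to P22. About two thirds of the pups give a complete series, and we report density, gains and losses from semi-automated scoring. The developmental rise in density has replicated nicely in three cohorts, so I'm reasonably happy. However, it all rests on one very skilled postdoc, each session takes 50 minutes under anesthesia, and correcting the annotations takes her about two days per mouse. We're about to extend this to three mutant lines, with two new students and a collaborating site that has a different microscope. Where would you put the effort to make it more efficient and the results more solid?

I would put most of the effort into scoring, especially whether your gains and losses are real, and into making the pipeline independent of your postdoc. Two thirds complete series is respectable at this age, so I would teach the surgery as it stands.

1. Check gains and losses first. Young presynaptic puncta, even large ones, can move, split and merge within minutes. Each relocation scores as a loss plus a gain, so density can replicate while turnover is inflated, and altered mobility in a mutant could mimic altered turnover. The size of this error is uncertain, so take stacks every 30 seconds for up to 30 minutes in a few pups at P15 and P22. Unless movement beyond your matching radius is negligible, report net density from daily stacks and dynamics from movies in a separate subset.

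2. Fix the annotation. Dropping daily matching may be your quickest saving. Have her write down the rules and build a reference set, then use her past corrections to retrain the detector, testing on held-out mice. Score blind to genotype and double-score 10 to 20%. Subsample existing data to see whether fewer axons per mouse give similar precision.

3. Test the effect of the procedure. Eight anesthetics could alter development, and mutants may be more sensitive. Compare P22 density with windowed littermates imaged only once, and log weights and reasons for dropout by genotype. Aim for 30 minute daily sessions using saved coordinates and vessel maps.

4. Train the students on wild types. Film the surgery, allow two to three months, and require yields and scoring close to hers before they start on mutants. Never assign one line to one person or site, since genotype would be confounded with operator.

5. Pilot the second microscope. Match voxel size, compare bead measurements and a shared fixed sample, and have the collaborators reproduce the wild-type rise. Score centrally. If their detection differs, compare genotype effects within each site.

6. Settle the design in advance. Use littermate controls, estimate sample size from your three cohorts, and fit a mixed model accounting for mouse and litter, which also lets you keep incomplete series.

Before committing to each line, check auditory brainstem responses, because delayed hearing could mimic a cortical phenotype. Then take one line through the whole pipeline before starting the other two.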